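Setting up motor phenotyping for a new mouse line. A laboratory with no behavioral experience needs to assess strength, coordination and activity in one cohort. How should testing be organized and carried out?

I'd use open field for activity, rotarod and beam for coordination, and a grip meter for strength, running the least stressful first. Start with 12 to 15 mice per genotype, per sex if you expect sex differences, aged 10 to 12 weeks, with littermate controls.

1. The week before, handle the mice for a few minutes daily and practice every procedure on spare animals.
2. On day 1, film 20 minutes in a 40 cm square open field under dim, even light, measuring distance and rearing.
3. On day 3, weigh them and measure forelimb and all-limb grip, averaging five slow, horizontal pulls.
4. On days 5 and 6, train them to cross a beam to a dark box. On day 7, film crossings on 12 mm and 6 mm beams and count slips.
5. On days 9 to 11, run rotarod at 4 to 40 rpm over five minutes, three trials daily, 15 minutes apart. Count a full passive rotation as a fall.

Keep one blinded tester and a fixed time of day, allow 30 minutes of room acclimation, mix the genotype order and clean between animals. Analyze by mouse rather than by trial, and account for weight, which affects both grip and rotarod.

Without a grip meter, an inverted screen is a cheap, noisier substitute. Allow at least five minutes, because short cutoffs hide mild weakness. Film it too, since weak mice may last by keeping still, hooking their hind paws and wrapping their tails. If mutants hold on differently or most mice reach the cutoff, time hangs from a 3 mm rod between posts, where compensating is harder. Count lasting 60 seconds or reaching a post as success.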